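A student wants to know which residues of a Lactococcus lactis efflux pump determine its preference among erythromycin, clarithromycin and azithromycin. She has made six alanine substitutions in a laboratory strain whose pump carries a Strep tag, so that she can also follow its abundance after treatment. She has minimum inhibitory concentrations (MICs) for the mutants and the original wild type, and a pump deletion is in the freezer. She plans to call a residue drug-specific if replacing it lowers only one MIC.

**1. Why can her present data not identify those residues?**

Each mutant differs from the wild type by both a substitution and a tag. A tag alone can lower resistance to one compound severalfold while sparing a close relative, which is exactly the pattern she is looking for. All six mutants could inherit that pattern. Checking the tag on erythromycin alone would not exclude this, and there is too little evidence to predict which drugs will be affected.

**2. What should she measure and calculate first?**

She should test the wild type, the unmutated tagged strain and the deletion together on all three macrolides. Twofold dilutions should span the deletion's MIC to twice the wild type's, since the tagged value will probably equal the wild type's or fall below it. To save wells, she can centre the tagged range about fourfold below the wild-type MIC, extending at least 32-fold below.

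Each drug then gives two ratios:

- Loss equals wild-type MIC divided by tagged MIC.
- Retained protection equals tagged MIC divided by deletion MIC.

A difference of one dilution remains unresolved until it repeats. Partial loss still permits expression work if protection is clear on every drug. An eightfold margin is a rough guide, though not a validated cutoff. She needs a new tag design if the strain approaches the deletion or her claim concerns the native pump's activity.

**3. How should she then assess the substitutions?**

She should divide the unmutated tagged strain's MIC by each mutant's MIC, drug by drug, and report the tag's cost separately. This isolates what the substitution does in that background.

For abundance measurements, she should build dose series from the tagged strain's MICs, extending lower for sensitive mutants, and pair each blot with a growth curve. Impaired protection can shift the induction curve, so a single dose may mislead. If native dose dependence matters, she should also measure transcripts in the untagged wild type.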